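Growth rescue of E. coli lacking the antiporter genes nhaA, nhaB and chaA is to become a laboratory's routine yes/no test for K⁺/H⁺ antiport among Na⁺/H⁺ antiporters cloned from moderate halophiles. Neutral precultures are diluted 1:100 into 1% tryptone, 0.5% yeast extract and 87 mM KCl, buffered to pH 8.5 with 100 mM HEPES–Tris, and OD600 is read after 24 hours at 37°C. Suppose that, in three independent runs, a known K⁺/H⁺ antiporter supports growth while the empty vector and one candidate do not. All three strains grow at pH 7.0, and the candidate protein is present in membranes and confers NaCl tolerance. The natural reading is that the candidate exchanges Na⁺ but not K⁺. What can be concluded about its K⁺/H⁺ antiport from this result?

Several simple explanations for the negative result are covered. Growth at pH 7.0 argues against general toxicity, membrane localization and NaCl tolerance show that the candidate can function, and the positive control shows that rescue is possible in this medium. Three runs make a chance failure unlikely.

The harder issue is what rescue demands. It works for an antiporter that is active at pH 8.5 and imports protons fast enough to keep the cytoplasm more acidic than the medium after an abrupt shift. The known antiporter evidently meets the demands of this test, but they involve more than recognizing K⁺. Antiporters can have steep and quite different pH profiles, and origin in a moderate halophile does not guarantee alkaline activity. A protein that exchanges K⁺ well at pH 7.5 could be nearly silent here. Coupling matters too, since an electroneutral exchanger cannot use the membrane potential to drive proton uptake.

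Does the NaCl tolerance exclude these possibilities? It is not stated to have been measured at pH 8.5, so it does not establish activity there. Moreover, tryptone and yeast extract bring in sodium, typically at millimolar levels or somewhat above ten millimolar. An alkaline-active Na⁺/H⁺ antiporter could use that sodium to support pH control, or relieve its toxicity in this sensitive host, without transporting any K⁺. The candidate's failure despite its apparent Na⁺ activity is therefore quite compatible with poor performance at pH 8.5 on either ion. For the same reason, rescue by another candidate would not prove K⁺ transport.

The supported conclusion is only that this candidate does not rescue alkaline growth under these conditions. Its K⁺/H⁺ antiport remains undetermined, and the growth test should not serve as a yes/no assignment. I would assign specificity by measuring K⁺-dependent dissipation of a pH gradient in everted membrane vesicles from about pH 6.5 to 9, using sodium-free reagents, with empty-vector vesicles as the baseline and separate Na⁺ additions to confirm that the protein is active.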